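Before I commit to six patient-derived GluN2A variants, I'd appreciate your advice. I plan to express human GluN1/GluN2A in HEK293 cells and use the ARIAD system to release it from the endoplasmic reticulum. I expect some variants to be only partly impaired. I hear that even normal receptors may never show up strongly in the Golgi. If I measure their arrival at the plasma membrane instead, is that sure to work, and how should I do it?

Surface staining at 60 minutes is your best bet. It separates moderate defects, which cost about a third of the signal, from severe ones, which leave about a tenth or less. That does not prove it ranks variants better than colocalization. Its advantage is that it detects delivery even when receptors never visibly accumulate in the Golgi. Arrival within about an hour holds for human subunits, while the flat Golgi curve applies to rat receptors in fixed HEK293 cells stained for GM130. Experience also differs between labs, so check your wild type.

1. Put extracellular mNeonGreen and the ARIAD module on GluN1-1a, which cannot exit alone. Leave GluN2A untagged.
2. Cotransfect GluN1-1a and GluN2A at 1:2, and wait about 24 hours.
3. Measure wild-type surface staining and Golgi enrichment at 0, 15, 30 and 60 minutes after release. Calculate enrichment as mean receptor intensity inside the Golgi mask over that outside, with GluN1/GluN3A as the positive control. Troubleshoot release and staining if the control is flat or nothing arrives. Use colocalization only if your receptor's enrichment rises.
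4. Treat wild type and all six variants with 1 µM ligand for 60 minutes. Include untreated cells for each, plus ligand-treated cells expressing tagged GluN1-1a alone. Both controls should have essentially no surface signal.
5. Fix in 4% paraformaldehyde for seven minutes. Without permeabilizing, apply anti-mNeonGreen and a spectrally distinct secondary, then fix again.
6. Aim to image at least 50 cells per condition across independent transfections. Divide each cell's background-subtracted surface staining by its native mNeonGreen fluorescence.
7. Normalize to released wild type, log-transform, and analyze with variant and ligand as factors.
8. Add an antibody-uptake assay wherever internalization could account for a difference.

Go ahead with this design, and report each variant's result as net surface delivery.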